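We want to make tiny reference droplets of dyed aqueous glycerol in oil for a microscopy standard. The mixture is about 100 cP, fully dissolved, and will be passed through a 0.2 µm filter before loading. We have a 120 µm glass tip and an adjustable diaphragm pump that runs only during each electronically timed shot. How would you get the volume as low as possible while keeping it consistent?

Most people would fear a blocked tip, but a filtered solution carries nothing large enough to plug that opening.

I would think instead about how quickly the push develops. If a source needs time to climb past a threshold, weakening it can make the start of delivery unpredictable, until the run is so long that a sizeable amount escapes. For you, the motor and tubing create the lag, and the meniscus sets the threshold. This is the likely, though unproven, reason why watery liquids give about 25 nL at maximum pressure and 10 ms or less, but about 50 nL at lower pressures. Coaxing your glycerol out slowly would, I suspect, also enlarge your smallest usable drop.

Start at maximum pressure, without a restrictor. Viscosity raises the minimum, and thick syrup may dispense reliably only at full drive, at around 70 nL. The evidence is thin, so your mixture needs its own calibration. Try 10 ms, and extend it if necessary until every shot delivers. Then work downwards in 1–2 ms steps, photographing five drops at each. Keep the shortest pulse that remains steady, and verify it on a fresh set of drops.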